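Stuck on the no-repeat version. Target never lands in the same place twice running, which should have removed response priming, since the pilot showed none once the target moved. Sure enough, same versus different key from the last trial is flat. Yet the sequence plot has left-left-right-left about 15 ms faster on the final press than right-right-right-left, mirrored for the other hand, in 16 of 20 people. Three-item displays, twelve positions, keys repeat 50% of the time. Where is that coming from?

Most likely it's response priming from two or three trials back, which may reach other positions even when one-back priming doesn't. Both sequences end in a switch, but only the first has left at those lags. A moving target can also favour switching keys and cancel a one-back benefit.

Alternatively, the target can still return to its position from two or three trials ago, reviving position-specific priming. Delayed transfer isn't firmly established, so check by dropping those trials, roughly one in six. If the 15 ms vanishes, ban those returns too.

If it survives, regress RT on key matches at lags one to eight, per person. Benefits across several lags suggest accumulated bias, while lag two alone could be expected alternation. Transfer may fade with distance, so use AIC to compare weighting matches by distance between targets, equally everywhere, or at the same position only. Either way, balance that history across conditions or keep it in the model.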